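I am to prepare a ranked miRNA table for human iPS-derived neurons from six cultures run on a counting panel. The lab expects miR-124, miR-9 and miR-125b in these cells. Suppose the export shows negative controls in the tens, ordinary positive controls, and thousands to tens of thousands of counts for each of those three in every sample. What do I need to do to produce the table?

Before ranking anything, I want to know whether a major miRNA is missing from the total. A panel can fail to register one that qPCR finds in abundance, as is known for miR-124 on the nCounter human v1 kit in one iPS line during early Neurogenin induction. Every other share then rises, and the wrong miRNA can come first. The warning would be an expected miRNA with no probe or with counts close to the negative controls. That would send me to qPCR, to estimate its counts from two miRNAs measured on both platforms.

Here, miR-124 and both of the other expected miRNAs stand far above background in all six samples. I have made the comparison that matters, starting from the biology, and it leaves me no missing entry to estimate. Swapping a good count for a converted Cq would only bring in assumptions about assay response.

I will normalize to the positive controls, divide each miRNA's count by its sample's miRNA total, and sort. The table will go out as ordinary shares of panel counts.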